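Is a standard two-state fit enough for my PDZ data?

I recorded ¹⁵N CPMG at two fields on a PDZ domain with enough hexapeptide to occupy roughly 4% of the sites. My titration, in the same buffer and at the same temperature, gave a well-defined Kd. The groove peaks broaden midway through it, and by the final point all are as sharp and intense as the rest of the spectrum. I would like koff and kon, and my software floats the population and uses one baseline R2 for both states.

Your groove peaks all sharpen again at saturation, and that makes the standard fit a reasonable choice.

Sharing R2 causes trouble when the complex itself exchanges among conformations. The bound state then relaxes much faster than its mass suggests, and the fit responds by lowering the bound population and inflating Kd, even though the shift differences look right. The warning sign is binding-site peaks that remain weak near saturation. Yours broaden only while free and bound protein coexist, as ordinary binding exchange predicts. A hexapeptide also adds too little mass to change the tumbling much.

You can therefore go ahead as planned.

1. Convert intensities using R2,eff = −ln(I/I₀)/T, where T is the constant relaxation delay and I₀ is the reference intensity. Estimate errors from repeated points.
2. Select residues with clear dispersion and fit both fields together. Share kex and pB across residues, give each residue one |Δω| in ppm, and use one R2 per residue and field for both states.
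3. Inspect the residuals, and compare |Δω| with the free-to-bound shift changes from your titration.
4. Calculate Kd = (1 − pB)(L/pB − P), where P and L are the total site and peptide concentrations. Compare it with your titration value. This is the routine check on the population, which matching shifts alone cannot provide.
5. Calculate koff = (1 − pB)kex and kon = koff/Kd, carrying through the fitting and concentration uncertainties.

If exchange proves so fast that pB and |Δω| cannot be separated, take the shifts from the titration, as you would in any dispersion analysis.

With sharp bound peaks and agreeing Kd estimates, you can report these rates as they stand. Separate bound R2 values would add parameters that your spectra give you no reason to introduce.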